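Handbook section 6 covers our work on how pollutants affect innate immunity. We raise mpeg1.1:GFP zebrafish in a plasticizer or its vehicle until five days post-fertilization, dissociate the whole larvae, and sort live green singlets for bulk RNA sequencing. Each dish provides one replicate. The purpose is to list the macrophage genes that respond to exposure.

Establish cell identity independently of GFP before making libraries. Even at this age, metaphocytes, dendritic-like cells, NK-like cells and neutrophils transcribe *mpeg1.1* and pass GFP and autofluorescence gates. A chemical that changes their abundance can appear to regulate macrophage genes.

1. Add a red *mfap4* reporter and, ideally, a third color for neutrophils, to provide separate evidence of identity.
2. Digest in cold trypsin on ice, with 1 µM actinomycin D through the washes, to limit transcription caused by handling.
3. Set gates with nontransgenic, single-color and fluorescence-minus-one controls, which reveal background and spillover. Collect live double-positive singlets lacking the neutrophil color.
4. Compare double-positive, GFP-only and total green cells by qPCR, because this remedy needs validation. Look for depletion of *cldnh* (metaphocytes), *eomesa* (NK-like), *mpx* (neutrophils) and especially *flt3*, since dendritic-like cells may carry both reporters.
5. Count remaining contaminants by in situ hybridization and check GFP-only cells for lost macrophages. Then fix the gates so that replicates are comparable.
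6. Inspect the libraries, because several markers of one population rising together suggest contamination.

If validation fails, report the samples as mpeg1.1-positive cells.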